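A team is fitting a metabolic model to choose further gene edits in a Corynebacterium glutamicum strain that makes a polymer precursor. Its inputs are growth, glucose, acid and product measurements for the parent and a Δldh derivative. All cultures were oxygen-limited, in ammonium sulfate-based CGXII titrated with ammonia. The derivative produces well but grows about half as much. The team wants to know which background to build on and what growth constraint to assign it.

These measurements arise from a feedback loop: cells excrete acid, the pH drops, and the pump delivers ammonia. Each acid equivalent brings roughly one mole of nitrogen. For molar concentrations of lactate L, acetate A and succinate S, the delivery is about 14 × (L + A + 2S) g/L.

Deleting ldh shrinks L, changing nitrogen supply along with NAD+ regeneration. The observed growth gap therefore combines the deletion with its dependence on the medium. Fitting it as a fixed redox cost could point towards unnecessary edits.

To separate these effects, measure D = parent biomass − mutant biomass, both without urea and with 5 g/L filter-sterilised urea, in replicate vessels of equal volume, aeration and agitation. Then D(without) − D(with) is the portion that urea removes, which can be nearly all of it. That expectation rests on little evidence, so use your measured value. Urea also supplies CO2, so test equivalent ammonium and bicarbonate separately before encoding a mechanism.

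Because biomass may be recoverable, shortlist backgrounds by same-time titre per dry biomass, with absolute titre as a check. Choose between them on fed-batch titre, yield and volumetric productivity in the same corrected medium, and fit the growth constraint there.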